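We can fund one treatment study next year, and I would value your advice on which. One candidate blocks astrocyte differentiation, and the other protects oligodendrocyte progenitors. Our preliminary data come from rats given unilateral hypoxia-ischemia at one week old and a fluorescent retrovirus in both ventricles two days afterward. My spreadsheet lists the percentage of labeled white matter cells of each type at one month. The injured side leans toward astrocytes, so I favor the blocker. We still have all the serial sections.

Recount those sections before choosing. The case for the blocker assumes that extra astrocytes were made, and your percentages probably describe a shrunken total. Two days after the insult, the dividing progenitors that take up retrovirus are likely to be depleted, even while the scarce stem cells multiply. Losing oligodendrocyte founders alone could produce your spreadsheet.

For each rat, estimate all labeled white matter cells per side and divide injured by contralateral to get R. Measure it directly, because evidence on the deficit's size is thin. Multiply R by each cell type's injured-to-contralateral ratio of percentages to obtain its change in number. A tripled share with an R of one third would mean no gain at all.

If astrocyte numbers are flat or lower while oligodendrocytes fall, these data give the blocker little support. Protection becomes the better lead, especially if early apoptosis staining shows progenitors dying. If astrocytes really increase, the blocker remains plausible, although selective survival and expansion could also explain that.

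Whichever you fund, include hypoxia-only shams and make oligodendrocyte number the primary outcome. A drug could normalize the percentages without restoring any cells.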